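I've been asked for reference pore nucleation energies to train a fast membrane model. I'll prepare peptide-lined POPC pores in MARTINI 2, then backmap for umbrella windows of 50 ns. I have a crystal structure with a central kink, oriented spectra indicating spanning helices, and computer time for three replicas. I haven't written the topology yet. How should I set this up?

Whatever I write in that file will be common to all three replicas. Scatter measures only what is allowed to vary, so any error in a shared starting point passes unseen into the mean.

I remember this from vaccine work. Separate rabbit cohorts given the same vaccine can differ in antibody potency, nobody knows why, and reassaying one cohort's serum will never show it.

My cohort would be the set of starting conformations. Copying the kink feels faithful, but it frees the coarse-grained backbone to fold into a U inside the pore. That shape can last microseconds, so backmapping and 50 ns won't clear it. It holds the pore open less well, and I could hand over steady-looking reference values that are tens of kJ/mol too high.

The spectra describe the state I want, so I'll assign one unbroken helix. I'd keep a hinge only with evidence of sharp bending within pores. Each window gets 500 ns of equilibration before backmapping. Because reports from other groups are mixed, I'll count spanning and U-shaped peptides at both resolutions, and try to fit in one hinged preparation, labelled separately.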